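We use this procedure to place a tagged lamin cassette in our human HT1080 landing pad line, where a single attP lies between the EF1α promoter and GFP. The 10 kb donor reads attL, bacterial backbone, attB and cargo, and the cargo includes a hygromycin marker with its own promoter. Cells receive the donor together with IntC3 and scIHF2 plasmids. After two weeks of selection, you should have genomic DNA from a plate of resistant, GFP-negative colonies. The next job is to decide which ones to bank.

1. Before ordering primers, draw the locus with the donor opened at attL. IntC3 tends to join genomic attP to attL even when attB is available, and the whole plasmid goes in. Expect EF1α, attP, backbone, unused attB, cargo, attL and GFP, in that order.
2. Run one PCR from EF1α into the backbone and another from the cargo's far end into GFP. A screen built only around attB junctions can reject every targeted colony.
3. Map and test attB entry and insertion of a backbone-free circle on the same DNA. The evidence for the attL preference is narrow, so these remain possible.
4. Treat resistance and GFP loss only as a shortlist. Neither reveals the route, and most shortlisted colonies may fail confirmation.
5. Subclone positives and sequence both junctions, because attP upstream and attL downstream identify the route.
6. Check internal order by PCR and copy number with a Southern fragment reaching the genomic flank, since correct ends do not exclude extra copies.
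7. If the backbone must go, plan and verify a separate Cre or Flp excision, because integration is unlikely to remove it.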